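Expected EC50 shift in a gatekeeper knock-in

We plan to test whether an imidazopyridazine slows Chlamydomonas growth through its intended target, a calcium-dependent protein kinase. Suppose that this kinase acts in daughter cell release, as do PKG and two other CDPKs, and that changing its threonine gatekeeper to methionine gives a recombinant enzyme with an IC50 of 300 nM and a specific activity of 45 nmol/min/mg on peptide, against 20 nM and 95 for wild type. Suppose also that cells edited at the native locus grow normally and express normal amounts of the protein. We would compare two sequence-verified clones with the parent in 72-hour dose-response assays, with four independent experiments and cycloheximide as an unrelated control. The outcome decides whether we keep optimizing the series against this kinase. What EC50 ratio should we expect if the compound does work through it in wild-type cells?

The fifteenfold IC50 shift would carry over to cells only if the mutation changed nothing but inhibitor binding and the compound hit nothing else. Your mutant also has just 47 percent of wild-type activity, and normal expression means that extra protein is not making up the loss.

Suppose growth is halved when kinase activity falls to a quarter of the wild-type level. With simple inhibition, the parent reaches that point at 60 nM and the mutant at about 270 nM, a ratio of roughly 4.5. If the threshold is 40 percent, the ratio is below two, and even with a very low threshold it only approaches seven. Activity on peptide may not match activity on real substrates, and gatekeeper changes can alter ATP affinity, so these numbers are illustrative.

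Normal growth does not remove the problem. It could mean that half the activity is plenty, but it could also mean that the clones have come to rely more on PKG or the other two CDPKs during their recovery and expansion. If the compound also inhibits one of those, which is plausible for any with a small gatekeeper, the edited cells could be as sensitive as the parent or more so. That could happen even though your kinase really is the relevant target in wild-type cells.

Your two clones guard against stray mutations, and cycloheximide checks for a general change in drug sensitivity. Neither addresses compensation within the release pathway, which both clones could share. Four experiments will make the ratio more precise without resolving that ambiguity.

I would therefore expect a ratio well below fifteen, perhaps two to five, with a value near or even below one still compatible with the intended mechanism. I am fairly confident about the compression and much less so about its size. A clear shift would support continuing, but an absent shift should not end the series. Before making this a stop-or-go test, find a resistant substitution with near-normal activity at cellular ATP concentrations, and base the decision on that knock-in.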